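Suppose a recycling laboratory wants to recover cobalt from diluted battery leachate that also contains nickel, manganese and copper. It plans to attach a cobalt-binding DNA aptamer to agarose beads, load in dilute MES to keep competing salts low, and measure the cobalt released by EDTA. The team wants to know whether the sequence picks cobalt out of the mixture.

**Would high recovery answer the question?**

No. Beads can hold a metal without recognising it. With lead aptamers on Sepharose in MES, lead is retained, but control DNA retains it too. Cobalt beads could mislead in the same way.

**Which loading conditions should the team try?**

It should screen several. For lead, the answer is 5 mM MgCl₂ alone at pH 6.0, where magnesium perhaps covers nonspecific sites. A 30 mg bed is conditioned, loaded and given five 1 mL washes at 4 °C, then eluted with room-temperature EDTA using seven-minute pauses. That is only a candidate here: cobalt washes off the lead sorbent under those conditions, while copper stays even on control DNA.

**What should settle the choice?**

In each medium, run spiked and unspiked leachate on aptamer and poly-T beads. Measure all four metals in the flow-through, washes and eluate. The team should scale up only with a medium that returns roughly 70–80% of added cobalt while keeping competing metals and control cobalt below about 15%.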